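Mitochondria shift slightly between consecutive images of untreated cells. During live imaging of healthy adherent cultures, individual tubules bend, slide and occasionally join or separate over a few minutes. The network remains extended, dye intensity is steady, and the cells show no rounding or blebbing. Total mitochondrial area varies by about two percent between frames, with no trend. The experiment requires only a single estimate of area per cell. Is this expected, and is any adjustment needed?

Yes, this is expected, and no adjustment is needed. Healthy mitochondria continually move, fuse and divide over seconds to minutes. An extended network, steady dye intensity and normal cell shape all suggest that the cells are tolerating the imaging well.

A two percent fluctuation without a trend is ordinary measurement variation. Tubules move slightly in and out of focus or overlap one another, and edge pixels fall on either side of the threshold. Fusion and fission themselves mostly rearrange the same material, so they have little effect on total area.

One well-focused frame per cell is enough, or one stack if that is your usual acquisition. Choose it by a consistent rule, such as the first frame after focusing. Where you already have a short series, you can measure each frame and average the areas, counting the result as one observation. Avoid averaging or projecting the images over time before measuring, because movement smears the tubules and can inflate their area.

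Keep the exposure and thresholding method the same across samples, and carry on. Differences between cells will almost certainly be much larger than two percent, so any spare imaging time is best spent on more cells and independent cultures.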